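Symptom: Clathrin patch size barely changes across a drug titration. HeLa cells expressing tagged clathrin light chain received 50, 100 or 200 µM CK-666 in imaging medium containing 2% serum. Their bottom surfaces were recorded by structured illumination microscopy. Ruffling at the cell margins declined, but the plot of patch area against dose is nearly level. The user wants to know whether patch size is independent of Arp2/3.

Cells in 2–10% serum keep a great deal of branched actin despite CK-666, so every point on this curve may reflect incomplete inhibition. Quieter margins do not show what happened at the patches.

Remedy: Reduce the serum. Leave cells in DMEM with 0.1% serum for roughly 18 hours, then dose with 200 µM CK-666 for 4 hours in L-15 with 0.1% serum, at 37°C in air. Image in that same solution, because branching recovers rapidly in fresh serum-containing medium. Measure against vehicle wells taken through the same starvation, which by itself makes flat lattices somewhat bigger.

Confirmation: Structured illumination cannot resolve individual actin branches. Unroof sister coverslips in the cold, fix immediately and prepare platinum replicas for electron microscopy. Count the share of lattices contacting branched networks in each condition, ignoring unbranched filaments. Networks should persist with vehicle and be missing from most drug-treated lattices. If they are still common, a level curve cannot establish independence.

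Limits: The evidence for this serum effect is qualitative, and its mechanism is unsettled. Do not assume it extends to other inhibitors.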